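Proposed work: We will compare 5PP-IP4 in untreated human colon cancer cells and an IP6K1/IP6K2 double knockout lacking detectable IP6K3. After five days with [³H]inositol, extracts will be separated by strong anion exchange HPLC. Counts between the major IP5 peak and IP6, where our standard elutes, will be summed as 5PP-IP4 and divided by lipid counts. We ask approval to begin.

Reviewer's comment: Unequal cell numbers would be the usual objection, but dividing by lipid counts covers that. My concern is that a stretch of a separation is being treated as a single substance. Different molecules can arrive at the same place, and their total then goes to whichever was expected. In transcription assays, an RNA that starts late and overruns its stop can match the length of one that starts early, so a start site gets credit for RNA it never made.

Your window probably holds at least three things. Besides 5PP-IP4, an unidentified species appears to co-elute with it. Slightly earlier comes I(2,3,4,5,6)P5 or its enantiomer, which can rise when IP6 kinases are lost. The sum would overstate 5PP-IP4 and mask its fall, suggesting that resting cells make little through these enzymes. In fact, the peak itself can be largely IP6K-dependent without any treatment.

Please revise before starting. Make both standards with recombinant IP6K1, using labeled I(1,3,4,5,6)P5 with ATP regeneration for 5PP-IP4, and labeled IP6 with ADP for the earlier isomer. Collect fractions finely enough to integrate each separately, and confirm that the knockout lacks IP7 and IP8. From at least three paired experiments, find the knockout-to-wild-type ratio R at the 5PP-IP4 position. Report 1 − R as the estimated IP6K-dependent share, and the remnant as unidentified.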